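Dear student,

Run an acidified methanol extract of apple flesh on a gel and you will find a protein band, probably because that protein is unusually stable and the fruit's water dilutes the solvent. The protein inhibits monoamine oxidase A, so anyone ascribing the extract's whole effect on that enzyme to polyphenols can overrate them.

Anatomists risk a similar mistake when they judge software that aligns brain sections by the gaps between hand-placed landmarks. Those gaps include the marker's own errors, yet the software takes all the blame. In each case an unacknowledged contributor swells the number. Now to your proposal.

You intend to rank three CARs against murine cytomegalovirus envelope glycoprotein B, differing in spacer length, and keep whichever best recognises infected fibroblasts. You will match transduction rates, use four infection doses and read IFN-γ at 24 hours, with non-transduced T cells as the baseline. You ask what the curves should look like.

Your coculture is as mixed as that extract. Fibroblasts get the credit, while released virions, like the protein or the marker's hand, can contribute unseen, for they can activate a glycoprotein B CAR directly. I expect rising curves over a quiet baseline whether or not cells are well recognised. The steepest could belong to the best detector of particles, and you might discard the receptor you wanted.

Dose curves therefore cannot establish cell recognition. Test each construct on purified virions without fibroblasts: 50,000 T cells, zero and 0.5–8 infectious units per cell, 24 hours, with an irrelevant CAR included. Don't subtract these values from the cocultures, since the stimuli may not add. Confirm surface antigen on unpermeabilised targets, and rank the receptors by specific lysis.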